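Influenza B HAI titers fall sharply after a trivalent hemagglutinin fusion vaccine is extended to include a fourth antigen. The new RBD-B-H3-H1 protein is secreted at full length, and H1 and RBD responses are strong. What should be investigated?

My leading suspect is the RBD placed ahead of B HA. An upstream domain can cut B HAI titers even with long linkers and flanking foldons, possibly because B needs a free N-terminus to fold and trimerize, though that mechanism is unproven. Full-length secretion doesn't establish that each domain is native. Start building B-H3-H1-RBD, with B directly after the signal peptide, and meanwhile investigate in this order.

1. Exclude an assay problem first, because it's quick. Run trivalent and four-antigen sera together with a B reference antiserum and freshly back-titrated, strain-matched antigen. Keep ether treatment consistent, as it strongly affects B titers. If the reference is also low, fix the assay.

2. Check B folding and accessibility. Compare equimolar new fusion, old fusion and B HA alone by ELISA or biolayer interferometry, using conformation-sensitive head antibodies. Capture the proteins rather than coating them directly, which can distort epitopes. Reduced binding suggests misfolding or masking. Check H3 HAI too, since the loss can extend to B's neighbor.

3. Look at assembly by size exclusion chromatography or native PAGE. Aggregation or poor trimerization can be invisible on a reducing gel and, if it persists with B first, would justify revisiting spacing and the trimerization domain.

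4. Compare the effective dose. Adding RBD only slightly reduces the molar B dose at equal mass, but if you deliver mRNA or DNA, secretion could have fallen substantially. Quantify it, and try a higher dose if it has.

5. Distinguish position from immune competition. Compare the trivalent alone, trivalent plus separate RBD, and both fusion orders at matched molar doses, measuring all four responses. A B drop in every RBD group suggests competition, which extra B antigen may overcome. A drop only with RBD first implicates the order.

Before using more mice, run a B HA ELISA on existing sera. Preserved binding with poor HAI suggests antibodies to the wrong epitopes, while loss of both suggests a weaker response overall. If redesign doesn't help, keep the working trivalent and supply RBD separately.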